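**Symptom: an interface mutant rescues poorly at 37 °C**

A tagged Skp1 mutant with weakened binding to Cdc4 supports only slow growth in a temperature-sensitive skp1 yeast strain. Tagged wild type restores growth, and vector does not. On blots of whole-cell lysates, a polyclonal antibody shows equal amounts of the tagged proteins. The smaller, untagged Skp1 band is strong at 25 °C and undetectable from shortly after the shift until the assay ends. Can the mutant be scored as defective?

Yes. Rescue assays can mislead when heat-inactivated protein persists, either outcompeting a weak binder for its partner or concealing defects in self-assembling proteins. Such cases need a depletion or deletion host, although labs' experiences differ and each strain needs checking. Your blot provides that check, since the resident Skp1 disappears after the shift.

Measure growth in independent transformants, normalize to the wild-type plasmid, and report a defect at 37 °C. You do not need another host for that conclusion.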